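Unrelated things can make the same shape, so counting shapes tends to overcount the thing you want. In bacterial cultures burst by viruses, cells can clump without making the matrix that defines a biofilm. Software scores them as biofilm anyway, unless a calibrated size limit excludes them.

In gas-detector maps of radioactive particles, dust and air pockets produce convincing spots, probably by discharging. Telling them apart takes further evidence, such as whether each signal holds steady over time, as a long-lived source should.

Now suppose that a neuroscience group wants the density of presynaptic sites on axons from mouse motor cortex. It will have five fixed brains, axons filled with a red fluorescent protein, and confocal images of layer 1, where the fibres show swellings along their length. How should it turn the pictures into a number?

These pictures also offer only outlines, so mimics can slip in. Swellings that are hollow or hold only mitochondria are the clumps and dust, exaggerating the wiring. Here, though, size gives no clean separation, and there is no time trace to consult.

Counting swellings can both include non-synapses and miss synapses on the thin stretches between. Laboratories get differing results, so the group should check its own axons. It should count swellings, find the same fibres by volume electron microscopy, and measure how many swellings are synaptic and how many sites were overlooked. Raw density is then multiplied by the synaptic fraction and divided by the detected fraction. Otherwise, it should publish swelling density with a sensitivity range for both errors.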